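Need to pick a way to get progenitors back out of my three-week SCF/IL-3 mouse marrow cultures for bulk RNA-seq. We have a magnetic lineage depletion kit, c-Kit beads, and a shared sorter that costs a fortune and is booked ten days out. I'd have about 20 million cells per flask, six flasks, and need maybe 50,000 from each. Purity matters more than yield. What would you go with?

I'd book the sorter. After three weeks in SCF and IL-3, most of your cells are probably mast cells, which are lineage-negative and c-Kit bright. Both magnetic kits would keep them, and you'd end up sequencing mostly mast cell RNA.

First, stain a sample on your analyser to see whether enough progenitors remain. Use Fc block, a viability dye, lineage including CD11b and Gr-1, c-Kit, FcεRIα and ST2, with FMOs made from the cultures. Look for live, low side scatter singlets that are Lin-negative, c-Kit-positive and negative for FcεRIα and ST2. You need 0.25% of each flask with perfect recovery, so realistically 0.5 to 1%. Plate some culture in methylcellulose too, since immature mast cells can slip into that gate.

The wait also matters, because progenitors will keep dwindling. If the cultures are already three weeks old, ask about cancellations or freeze all six now in 90% FBS with 10% DMSO, accepting some loss and an effect on expression. If the time point is flexible, fresh cultures sorted at days 5 to 7 would be a much richer source.

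To cut the bill, deplete magnetically just before sorting, adding biotinylated anti-FcεRIα if your kit captures biotin. Keep everything cold to limit mast cell activation, and stain with a different mast cell marker such as ST2 afterwards. This could reduce several hours of sorting to one or two. Skip the c-Kit beads.

Use a 100 µm nozzle and purity mode, and check purity on a small test sort. Collect into 750 µl of TRIzol LS, top up the sample volume to 250 µl, mix and freeze at −80°C. Use a low-input library kit, which will cope with 5,000 to 10,000 cells if you fall short.

If sorting proves impossible, two rounds of lineage and FcεRIα depletion followed by c-Kit beads is the fallback, but check purity by flow and describe the cells as enriched.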